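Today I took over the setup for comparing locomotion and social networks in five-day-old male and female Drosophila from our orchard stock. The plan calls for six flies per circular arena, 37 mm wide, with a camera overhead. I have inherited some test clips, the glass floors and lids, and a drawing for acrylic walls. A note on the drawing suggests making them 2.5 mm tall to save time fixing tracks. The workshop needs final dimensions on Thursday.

The suggestion appeals to me, but I need to weigh what it costs. Flies can walk at 2 mm and still behave differently than at 3 mm, with less straight paths, more central movement and fewer partners. The locomotor shift is roughly half again as large in females, probably because of their size. Matching arenas could therefore manufacture part of my sex difference. I have no grounds for believing that 2.5 mm escapes this, so I am changing the drawing to 3 mm of internal height.

Will the extra swaps matter? If each arena holds one sex, genotype and treatment, they should mostly wash out of the group mean. I will average every metric over the six flies and count each video as one observation. I will also correct a few videos manually and compare the averages, including the network measures. Any later work on individuals or mixed groups will need corrected identities.

Next I will plot occupancy and mark where the peak beside the wall ends, probably about 3 mm in. Edge and centre get separate results, because moving time and spacing can change centrally without showing in the overall figure.

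Every recording must have exactly six flies, since more encounters mean more turning. I will use even visible light, as dim red light fragments walking and reduces interactions.

I cannot call 3 mm optimal, because its support covers only one strain and two heights. If our flies prove unusually large, or the workshop needs another dimension, I will pilot independent groups of each sex at two heights. For each metric I will take d = (lower-height mean − greater-height mean) / the larger standard deviation. Then I will regress female d on male d, separately for locomotor and social metrics, looking for slopes far from one. I will also inspect d itself, especially for straightness and central movement, reading magnitudes of 0.2 as small and 0.8 as large.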